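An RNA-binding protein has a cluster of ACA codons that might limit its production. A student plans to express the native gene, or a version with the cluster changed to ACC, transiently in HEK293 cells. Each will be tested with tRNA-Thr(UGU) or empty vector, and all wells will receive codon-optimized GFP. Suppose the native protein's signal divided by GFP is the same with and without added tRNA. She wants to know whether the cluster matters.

**1. Would that reading show that the native protein ignores the tRNA?**

No. Under these conditions, tRNA-Thr(UGU) raises codon-optimized GFP, although the reporter's threonine codons are nearly all ACC. An unchanged ratio is what she would get if the native protein rose by the same factor.

**2. How should she assess the cluster?**

She should divide each band by total protein, then express the native protein, the recoded protein and GFP relative to their respective empty-vector levels. She should average independent transfections, since total protein does not track plasmid delivery. A larger response from the native gene than from the recoded one would support a limiting role for the cluster.

**3. Can she count on this analysis to work?**

She can count on it to keep GFP's increase from cancelling her target's. She has no guarantee that total protein is itself unaffected by the tRNA, but it is a workable reference. She should report all three responses per total protein and base her conclusion on the native-versus-recoded comparison.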